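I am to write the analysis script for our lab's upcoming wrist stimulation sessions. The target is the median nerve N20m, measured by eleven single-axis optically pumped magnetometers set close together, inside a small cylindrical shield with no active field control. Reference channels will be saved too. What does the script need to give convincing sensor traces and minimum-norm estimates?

I need first-order homogeneous field correction after reference regression, to subtract whatever looks uniform across the cluster. My instinct is to protect peak height, and this will cost about half of it at the sensors. But noise generally shrinks more, improving signal-to-noise ratio (SNR) at sensors and sources alike.

So my script will run twice, differing only in that step, and compare each person's highest SNR, defined as |peak mean − baseline mean| / baseline standard deviation. If the corrected values are generally higher and peak over plausible central areas, the correction stays.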